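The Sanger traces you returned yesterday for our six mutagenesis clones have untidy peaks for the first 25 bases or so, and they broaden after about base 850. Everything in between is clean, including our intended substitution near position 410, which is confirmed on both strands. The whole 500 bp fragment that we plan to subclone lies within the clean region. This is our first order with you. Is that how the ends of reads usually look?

Yes, that is just how good Sanger reads look. The first 20 to 40 bases are usually untidy because very short fragments separate poorly, and peaks broaden after about 800 to 900 bases as longer fragments become harder to resolve.

With your whole fragment in clean sequence and the substitution confirmed on both strands, nothing needs repeating. If you haven't already, trim the ends and align all 500 bp against your expected sequence, including the cloning sites. Then go ahead and subclone from any perfect match, keeping a second as a backup.

For future orders, place primers at least 50 to 100 bases before the region you need, and about every 600 to 700 bases along longer inserts.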